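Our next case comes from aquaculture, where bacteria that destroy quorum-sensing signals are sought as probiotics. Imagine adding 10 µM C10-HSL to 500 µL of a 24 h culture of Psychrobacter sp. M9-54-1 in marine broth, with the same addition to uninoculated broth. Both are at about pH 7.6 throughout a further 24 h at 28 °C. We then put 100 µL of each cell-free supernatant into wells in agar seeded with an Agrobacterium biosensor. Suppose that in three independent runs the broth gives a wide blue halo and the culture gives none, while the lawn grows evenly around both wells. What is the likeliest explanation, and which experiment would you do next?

Let's start with what the halo tells us. It reports active signal diffusing from the well, so we need to ask what could remove that response only when Psychrobacter has been present.

Our first candidate is chemistry, because alkaline conditions open the lactone ring, and cultures in peptide-rich broth often drift alkaline. To explain our result, the culture would need to hydrolyze the signal much faster than the blank. But both stayed near pH 7.6 at the same temperature for the same time, and the blank still gave a wide halo. Some spontaneous opening will occur in both, but it cannot account for the difference.

Next, C10-HSL is fairly hydrophobic, so we might be discarding it with the cells. Yet the biosensor responds to concentrations far below 10 µM, so the small pellet would have to hold nearly all of it. Partial sorption is plausible, but that should give us a smaller halo rather than none.

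Could the supernatant be silencing the biosensor? The even lawn argues against toxicity. A specific antagonist remains possible, but it would have to block the response across the whole diffusion zone, which makes it less likely than loss of signal.

Our likeliest explanation is therefore enzymatic inactivation of C10-HSL by M9-54-1, although the plate doesn't identify the enzyme class. Next we would repeat the incubation, acidify half of each sample to about pH 2 overnight, and measure C10-HSL by LC-MS and by the biosensor after extraction or neutralization. Substantial recovery with acid points to a lactonase, because the ring recloses. No recovery suggests an acylase or another modification, and finding homoserine lactone and decanoic acid would support an acylase. Alongside, a heat-killed culture should retain the signal, and fresh signal spiked into spent supernatant just before plating should give a halo.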